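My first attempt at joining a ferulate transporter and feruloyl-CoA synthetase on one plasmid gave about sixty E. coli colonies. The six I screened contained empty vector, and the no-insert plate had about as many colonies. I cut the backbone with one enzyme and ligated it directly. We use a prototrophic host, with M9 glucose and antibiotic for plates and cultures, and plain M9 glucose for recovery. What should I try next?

Plates like these arise when a singly cut backbone closes on itself, as your no-insert control indicates. A transporter and CoA ligase can also resist cloning when leaky expression turns trace acids from rich medium into a dead-end thioester. However, your cells see only M9 glucose, which supplies no such substrate, so there is no reason to add a thioester-consuming enzyme.

Keep your design. Dephosphorylate the backbone or switch to two enzymes with incompatible ends, then repeat the ligation with its control. Screen for insert and orientation, and sequence a few positives.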